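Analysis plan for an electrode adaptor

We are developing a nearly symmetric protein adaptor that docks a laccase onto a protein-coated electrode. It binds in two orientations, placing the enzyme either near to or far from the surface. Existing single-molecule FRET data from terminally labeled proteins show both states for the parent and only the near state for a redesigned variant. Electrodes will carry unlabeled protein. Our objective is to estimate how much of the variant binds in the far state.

The primary outcome will be the far fraction of the unlabeled variant, measured independently of fluorescence. The primary comparison will be labeled versus unlabeled variant in that same assay.

The existing histograms cannot supply this outcome. A terminal dye may selectively destabilize the far state, leaving it visible in the parent but undetectable after a weak mutation. That state could remain the more common one on our electrodes. A larger FRET dataset would carry the same bias.

1. We will model the dyes in each state and select a second labeling site remote from both interfaces and the altered residues.

2. We will test whether force spectroscopy distinguishes the states, using site-specific tethers. Traces will qualify only if a known marker domain unfolds on each partner. If the states are indistinguishable, we will seek another dye-free assay.

3. Classification will use complete traces, since domain unfolding can lower a strong complex's final rupture force. We will require stable fractions across speeds and opposite shifts from mutations targeting opposite states.

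4. Parent fractions will be compared between techniques. Depletion of the far state in FRET will flag likely overstatement of the redesign.

5. Variant and parent will each be pulled with and without dyes. Agreement between the parent samples will not excuse omitting either variant sample, because dye and mutation can interact.

6. Each far fraction f will be expressed as odds, f/(1−f). We will report labeled-to-unlabeled odds ratios as dye bias and the unlabeled variant-to-parent ratio as the redesign's effect, with confidence intervals. Undetected states will receive upper bounds.

7. Sensitivity checks will use the second dye site and longer contact times. Short contacts may reflect association rates, so we will not automatically attribute every difference between techniques to dyes.

Pending these measurements, the outcome will be recorded as unresolved between near zero and roughly the parent's fraction.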